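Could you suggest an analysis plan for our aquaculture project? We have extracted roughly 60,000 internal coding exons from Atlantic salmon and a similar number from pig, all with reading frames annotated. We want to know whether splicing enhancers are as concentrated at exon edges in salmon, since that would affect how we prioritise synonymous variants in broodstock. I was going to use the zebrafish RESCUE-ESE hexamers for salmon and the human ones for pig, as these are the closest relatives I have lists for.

Enhancers in coding exons share their bases with codons, so their concentration near boundaries leaves a trace in amino acid usage. That trace lets you test a motif list independently.

Your fish list needs this test most. It is largely C-rich and A-poor, and favours amino acids avoided near boundaries even in zebrafish, whose trends closely resemble those of mammals. It would probably flatten or reverse salmon enrichment, and dividing by core density would not rescue it. Do the following before scanning.

1. Separate each list into shared and species-specific hexamers. Compare their base composition with coding sequence and with verified enhancers, many of which are A-rich and C-poor.

2. Trim your exons to whole codons and halve them, so that no codon counts twice. Split leucine, arginine and serine into twofold and fourfold blocks, giving 23 amino acid groups. At each end, regress each group's frequency on distance over codons 2 to 34. A negative slope means boundary preference.

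3. Count each group's codons in all frames of the hexamers. Score it as (observed − expected) / standard deviation, using random sets drawn at genomic codon frequencies.

4. Rank-correlate scores with slopes. A suitable list gives a negative value.

5. Correlate salmon slopes with pig slopes. If they agree, suspect any list with odd composition and a reversed sign. If salmon trends differ or are nearly absent, do not borrow mammalian motifs.

If the trends agree and the fish list fails, scan both animals with the human list and again with the shared hexamers, which number only 34. Repeat step 4 on each first, because these replacements are unproven in fish.

Calculate matches per hexamer window and compare each flank with the core. Keep synonymous shuffling secondary, since it discards signal carried by amino acid choice. Distrust differences that change with the list, and report the suspect motifs separately, as some could be real enhancers for weak splice sites. Boundary trends have other causes too, so passing does not prove function.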